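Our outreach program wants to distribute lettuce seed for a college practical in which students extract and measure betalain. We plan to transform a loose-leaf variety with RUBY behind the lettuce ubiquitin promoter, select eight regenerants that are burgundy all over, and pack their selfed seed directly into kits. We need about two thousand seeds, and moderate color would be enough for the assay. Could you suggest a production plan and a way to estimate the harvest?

Plan around seed set, and leave time for an extra generation. Uniformly burgundy primary transformants with that cassette give only about 0–50 selfed seeds each, even when they grow well and make yellow pollen. At that rate, eight would supply about four hundred at best. Your variety may fare differently, and in some backgrounds the red plants die before maturity.

1. Since moderate color will do, first try the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. Its pink plants usually set seed, while its deep red ones do not always survive and yield. I would not budget for a larger total harvest from that change alone.
2. Keep a range of colors with either construct. With the strong cassette, patchy plants seed more often than burgundy ones and can produce uniformly red offspring.
3. Sow several batches of untransformed lettuce so that some will be blooming when the regenerants begin.
4. At first flowering, choose a few burgundy plants, any pink candidates, and green plants raised beside them. On each, tag about ten heads to self and ten to receive wild-type pollen, wiped onto the stigmas.
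5. Count filled seed per head two to three weeks later, including empty heads in the average. Multiply by the number of heads you can realistically harvest or pollinate to estimate your supply.
6. While waiting, keep pollinating the burgundy plants, collecting each tagged head after about two weeks. They fail as pollen donors, so cross only in this direction. This can preserve a line, although the seed may still be scanty.
7. Germinate samples and check that enough seedlings have sufficient pigment. If seed is short, grow colored offspring for increase. Some uniformly red plants of that generation survive and self, so repeat the counts to identify them.

Start with the weaker cassette, and set the kit delivery date when your counts support two thousand seeds.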